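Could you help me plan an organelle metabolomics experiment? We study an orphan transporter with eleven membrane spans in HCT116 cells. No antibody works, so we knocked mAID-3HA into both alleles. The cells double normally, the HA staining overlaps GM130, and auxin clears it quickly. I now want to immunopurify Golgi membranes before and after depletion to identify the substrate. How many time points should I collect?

Hold off on time points, because you may be purifying the wrong organelle. A degron can strand most of a transporter in the Golgi while a little reaches its destination and sustains growth. Evidence for this is limited, so check yours directly.

Reuse your guide, homology arms and parental cells to knock in 3HA alone. Stain both lines together, without auxin, against Golgi, endoplasmic reticulum and other compartment markers. If they differ, provisionally trust 3HA and confirm with another tag position. Purify that organelle, using the degron line for depletion once rescue and an independent knockdown support it.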